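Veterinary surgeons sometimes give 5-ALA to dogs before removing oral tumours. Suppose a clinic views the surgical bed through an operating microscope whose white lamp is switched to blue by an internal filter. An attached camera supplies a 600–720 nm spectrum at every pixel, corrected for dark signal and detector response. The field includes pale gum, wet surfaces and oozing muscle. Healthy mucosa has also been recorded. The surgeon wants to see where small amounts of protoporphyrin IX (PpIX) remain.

Two backgrounds compete in these images. Autofluorescence fades toward longer wavelengths, whereas lamp light that slips through the filter and bounces off the mouth grows stronger. Routine corrections do not remove this reflection, and either source can dominate a given pixel. A baseline allowed only to fall therefore misfits part of the field, enlarging the errors and probably shrinking weak PpIX estimates.

Use a straight baseline with an unrestricted slope:

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60.

The Pₖ are photoproduct references. Require a ≥ 0 and cₖ ≥ 0, leaving b₀ and b₁ free.

Next, calculate s²(AᵀA)⁻¹ from the residual variance and design matrix, and derive h, the 99.99% confidence half-width of a. Colour only pixels with a > h, at opacity 1 − h/a. One concentration threshold cannot serve both pale gum and bleeding muscle, since blood can worsen the detection limit more than tenfold.

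Experience with this model is limited, so examine residuals from healthy canine mucosa and glints. Add curvature or a measured leakage spectrum only if a pattern persists.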